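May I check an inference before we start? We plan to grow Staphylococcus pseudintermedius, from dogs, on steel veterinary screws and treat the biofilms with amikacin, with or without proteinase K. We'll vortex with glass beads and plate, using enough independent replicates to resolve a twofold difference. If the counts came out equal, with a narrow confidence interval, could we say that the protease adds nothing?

The usual objection to a null result is low power, which your replication already covers. What replication can't tell you is whether each thing counted is one individual. Units that remain stuck together are scored once, so a treatment that loosens them raises the score, and does so reproducibly. People sequencing single cells from epithelia meet a related problem: some apparently intermediate cells are probably attached pairs that digestion failed to part.

In your assay, the attached group would be a staphylococcal cluster, and the protease may cut matrix proteins that hold it together. Were clusters to fall from eight living cells to two, an additional 75% kill would vanish from the counts, and you would drop a worthwhile treatment. DNase can raise Staphylococcus aureus counts even after homogenization, probably by dispersal. Whether your protease does so with this species needs checking.

Equal counts can't show that the enzyme adds nothing until you have distinguished splitting from killing. Add protease-only and vehicle screws, and count treatment fluids and rinses, since lost cells could conceal a rise. Then examine the vortexed suspensions from all four arms. If cluster sizes differ, wash out the amikacin and mildly sonicate half of each sample. Suitable settings should bring counts to a plateau, leave a dispersed culture unharmed and make particle sizes alike. If the two amikacin arms still agree after that, you can report no detectable extra killing.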